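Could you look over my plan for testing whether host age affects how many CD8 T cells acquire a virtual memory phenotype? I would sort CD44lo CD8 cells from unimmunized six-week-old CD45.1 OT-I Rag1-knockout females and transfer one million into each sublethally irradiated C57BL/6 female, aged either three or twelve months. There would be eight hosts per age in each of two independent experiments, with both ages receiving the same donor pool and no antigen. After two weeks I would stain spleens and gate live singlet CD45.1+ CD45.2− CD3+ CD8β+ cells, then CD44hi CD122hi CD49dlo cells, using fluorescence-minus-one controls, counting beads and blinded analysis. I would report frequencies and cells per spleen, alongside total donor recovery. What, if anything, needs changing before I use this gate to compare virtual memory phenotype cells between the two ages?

The main danger in an age comparison like this is that older mice already carry more memory phenotype CD8 cells of their own, some of which will survive irradiation. Your gate deals with that. Requiring CD45.1 and excluding CD45.2 removes both those survivors and any new cells from the host thymus, so you are scoring the same starting population in both groups.

Next I would ask whether the CD44hi cells could be conventional memory cells. That is unlikely here. The donors are unimmunized, Rag1 deficiency prevents a second receptor from being assembled, and neither host group receives ovalbumin. Even if the older mice have different flora, there is little reason to expect cognate priming, and CD49dlo further selects against it. Sorting CD44lo cells removes most existing memory phenotype cells, and any stragglers go equally into both ages.

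Irradiation will itself drive proliferation and conversion, and the two ages may provide different amounts of IL-7, IL-15 and competition from recovering lymphocytes. Those are routes by which host age could act, so they belong to the effect you are measuring. Your result will describe conversion in irradiated hosts, and calling the cells virtual memory phenotype, as you do, is appropriate.

Older hosts may also differ in spleen size or in how many donor cells settle and survive there. A percentage alone could obscure that, but you have bead counts and total donor recovery, so you can see whether a higher frequency comes with more gated cells or simply fewer of the others. As for the boundaries, the fluorescence-minus-one controls and blinded analysis leave little room for drawing them in favour of one age, and the second experiment will show whether the result holds with another donor preparation.

I am confident that the gate suits the comparison you describe, and I would not change it. Go ahead as planned.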